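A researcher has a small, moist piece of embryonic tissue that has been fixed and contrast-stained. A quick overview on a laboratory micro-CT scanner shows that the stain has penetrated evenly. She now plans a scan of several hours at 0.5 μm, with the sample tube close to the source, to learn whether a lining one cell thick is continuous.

**How should she mount the tissue?** She should embed it in just-melted cocoa butter inside a plastic straw, let it set, and wrap the straw in several layers of reflective Mylar.

**Why are settling time and drift correction insufficient?** Radiant heat arrives throughout scanning and can deform the lining, which realignment cannot repair. Mylar reflects heat while passing X-rays. Evidence for the benefit is limited, so she should scan a spare wrapped, then unwrapped.

**Will the butter's crystals obscure the lining?** No, cocoa butter looks smooth and uniform even at this resolution.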